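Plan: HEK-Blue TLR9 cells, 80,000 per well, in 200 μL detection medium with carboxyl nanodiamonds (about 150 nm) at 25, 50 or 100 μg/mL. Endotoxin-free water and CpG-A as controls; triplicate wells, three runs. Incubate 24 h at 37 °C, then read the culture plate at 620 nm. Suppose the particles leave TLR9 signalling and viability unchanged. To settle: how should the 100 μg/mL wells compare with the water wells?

Imagine that water reads low, CpG-A reads higher, and the nanodiamonds appear to activate TLR9 dose-dependently. Neither control contains particles, so neither would reveal that the reader was counting scattered light as reporter product. Because you read the culture plate itself, all 20 µg of diamond in each top-dose well is still present.

The effect would only need to reach about 0.05 absorbance units to mislead. Diamond has a refractive index of about 2.4, against 1.33 for water, so 150 nm particles scatter strongly. Roughly, 100 µg/mL gives 1.6 × 10¹⁰ particles per mL, each with a scattering cross-section near 10⁻¹⁰ cm². Across a 0.6 cm path, that adds around 0.4 absorbance units. Aggregation, settling and uptake will change that figure, but leave the particles in the beam.

The 100 µg/mL wells should therefore read clearly above water, probably by a few tenths of a unit, despite unchanged signalling, with smaller increases at the lower doses. Include cell-free particle blanks at each concentration. Better still, stimulate in ordinary medium, spin the particles out of the supernatant and assay it with QUANTI-Blue, checking a particle-only supernatant alongside. The treated and water wells should then agree.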